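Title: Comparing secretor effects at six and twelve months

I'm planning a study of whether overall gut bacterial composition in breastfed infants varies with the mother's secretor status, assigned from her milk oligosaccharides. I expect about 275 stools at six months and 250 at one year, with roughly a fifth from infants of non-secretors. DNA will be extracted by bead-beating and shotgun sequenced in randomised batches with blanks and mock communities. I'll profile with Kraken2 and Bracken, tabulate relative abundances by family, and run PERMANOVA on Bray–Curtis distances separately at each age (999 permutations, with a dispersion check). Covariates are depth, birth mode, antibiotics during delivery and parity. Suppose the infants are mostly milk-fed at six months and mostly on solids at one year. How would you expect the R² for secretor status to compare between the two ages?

The natural expectation is a somewhat higher R² at six months. Secretor milk supplies α1,2-fucosylated oligosaccharides that only some bacteria can use, and these form a smaller share of the available food once solids dominate. Both values should be small, roughly 1% or less, because infants differ so much for other reasons. Chance alone gives about 0.4% at your sample sizes.

Could family-level Bray–Curtis distances upset that comparison? They would miss one Bifidobacterium species replacing another and give little weight to rare taxa. However, the main oligosaccharide consumers, Bifidobacteriaceae and Bacteroidaceae, are abundant, so changes in their totals will register. Pooling could shrink the six-month signal, but a true reversal would need a stronger family-level effect after milk has become a minor food, and nothing in your design suggests that.

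I would therefore expect a small R² at six months and one nearer chance level at a year, with a gap narrow enough that sampling noise could obscure it.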